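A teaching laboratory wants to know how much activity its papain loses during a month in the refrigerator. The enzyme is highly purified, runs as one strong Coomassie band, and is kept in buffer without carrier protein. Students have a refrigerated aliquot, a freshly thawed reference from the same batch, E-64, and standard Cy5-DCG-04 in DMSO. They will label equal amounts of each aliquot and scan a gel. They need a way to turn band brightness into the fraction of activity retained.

Label both aliquots identically with probe diluted straight from the stock, and give each its own E-64 control. The calculation follows from how the signal forms.

Each active papain molecule has one catalytic cysteine, which binds one probe covalently. Band fluorescence is therefore F = cA + B, where A is the amount of active enzyme, c reflects labelling efficiency and scanner response, and B is signal unrelated to the active site. Blocking with E-64 leaves B, so subtraction gives cA.

This subtraction becomes unreliable when scarce proteases sit in a detergent extract. The standard probe is an ethyl ester that can label many surrounding proteins, making B overwhelm cA. Hydrolysing it to the free acid beforehand can help in that setting. Here papain is abundant and is the only protein present. There are no bystanders to create extra bands or hide it, so the probe needs no pretreatment.

1. Dilute both aliquots to the same protein concentration, below that of the probe, in 50 mM sodium acetate, pH 5.5, with 2 mM DTT.
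2. Split each in two. Add 10 µM E-64 to one half and matching solvent to the other, and wait 30 minutes.
3. Dilute the stock to 100 µM in DMSO and add 0.5 µl per 50 µl reaction, giving 1 µM.
4. Incubate for one hour at room temperature in darkness.
5. Heat in reducing SDS sample buffer, load equal amounts on one gel, and scan without saturating the detector.
6. Subtract each E-64 lane from its partner.

Because c is the same for both samples, it cancels:

Fraction retained = (F stored − F stored with E-64) / (F reference − F reference with E-64).

Run replicates, and include a dilution series of the reference to confirm that signal is proportional to enzyme. The result describes the enzyme that is active in the presence of DTT, including any that DTT has reactivated.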